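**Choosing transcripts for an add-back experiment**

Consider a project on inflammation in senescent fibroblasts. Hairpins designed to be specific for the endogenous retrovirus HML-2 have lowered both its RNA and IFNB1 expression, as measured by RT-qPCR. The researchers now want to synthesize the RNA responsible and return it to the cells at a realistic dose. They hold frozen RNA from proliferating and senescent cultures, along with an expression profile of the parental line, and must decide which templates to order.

The template list should reflect everything the knockdown removed, which may extend well beyond HML-2. Unrelated families can decline with the target, perhaps because less double-stranded RNA means less interferon and NF-κB activity at their promoters. Ordering HML-2 alone risks a misleading success, since almost any long RNA duplex can induce interferon when transfected.

Begin with the expression profile, and pick roughly five other families that are abundant or rise during senescence. Deliberately include distant ones that the hairpins do not match. Group each family's aligned copies into clusters, design primers where each cluster varies least, and exclude pairs that amplify HML-2.

Next, assay these families and HML-2 together in the frozen samples, with no-reverse-transcriptase wells. Keep each hairpin and growth state separate. Subtract the reference genes' mean Ct from the family's Ct, then subtract the corresponding difference in non-targeting cells. This gives ΔΔCt, and the fraction left is 2^(−ΔΔCt). Dismiss a family as unaffected only when its confidence interval excludes a meaningful loss.

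Every family that falls becomes a candidate, and the phenotype should then be described as following their joint reduction. Rank candidates by immunoprecipitating double-stranded RNA and quantifying each relative to input. Determine which strands are present by strand-specific reverse transcription, because antisense RNA can be several times more plentiful than sense RNA. Order templates for the depleted families found in duplexes. If the panel stays level, starting with HML-2 is justified, although untested families remain an open question.

Such spreading has little evidence behind it so far and could reflect off-target silencing. Concordant hairpins make that explanation less likely but leave feedback possible. A plausible, unvalidated way to probe feedback is to ask whether inhibiting interferon or NF-κB signaling lowers the other families in control fibroblasts, and whether restoring the signal raises them after knockdown.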